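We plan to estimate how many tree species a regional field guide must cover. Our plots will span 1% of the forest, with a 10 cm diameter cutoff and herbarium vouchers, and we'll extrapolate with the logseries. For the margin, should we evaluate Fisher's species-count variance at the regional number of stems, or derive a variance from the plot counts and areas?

Best answer: Notice that your first option feeds an estimated quantity into a formula meant for an observed one. Such a formula can't tell that most of its input was never measured, so it credits you with information you don't have.

Here it would treat the whole forest as inventoried. Your margin would be too narrow, and the guide could easily outgrow its page allowance.

Take the second option. Fisher's variance levels off near α ln 2, where α is the diversity parameter, however little you sampled. From 1% of a region, the real standard error is about three to five times larger, even if the logseries holds.

With s species among n stems, solve s = α ln(1 + n/α). For plot area a and forest area A, set ω = aα/n, giving the total S = α ln(1 + A/ω). Put U = S − s, x = a/(a + ω) and X = A/(A + ω). Then Var(S) ≈ U + (U/α − X + x)² × α/(s/α − x). Plan the guide around S ± 1.96√Var(S), conditional on the logseries holding regionally.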